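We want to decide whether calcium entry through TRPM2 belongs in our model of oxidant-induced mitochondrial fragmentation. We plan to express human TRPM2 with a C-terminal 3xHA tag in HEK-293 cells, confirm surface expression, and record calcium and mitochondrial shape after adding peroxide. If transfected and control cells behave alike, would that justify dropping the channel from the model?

The triple HA tag is the decisive detail. Any downstream effect of TRPM2 calcium entry requires channels that open, and this tag nearly eliminates the peroxide response despite surface delivery. ADP-ribose currents are also small. Similar mitochondria are therefore expected whether or not working TRPM2 matters, so the plan cannot exclude it.

It follows that function must come first. Place a stop directly after one HA copy, which largely restores activity. Compare that construct with untagged TRPM2 using H2O2 and ADP-ribose under matched conditions, and then run the fragmentation experiment with it.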